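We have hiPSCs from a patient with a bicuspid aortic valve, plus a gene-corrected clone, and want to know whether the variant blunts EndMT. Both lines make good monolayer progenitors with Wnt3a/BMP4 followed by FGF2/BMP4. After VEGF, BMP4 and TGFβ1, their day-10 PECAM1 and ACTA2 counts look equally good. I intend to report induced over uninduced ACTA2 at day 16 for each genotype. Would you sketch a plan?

Secure your denominator first. That cocktail can yield convincing day-10 endothelium that later goes mesenchymal without induction. If one clone drifts faster, its ratio shrinks and mimics a blunted response.

1. Remake both lines with VEGF only. Put day-4 progenitors on Matrigel (100,000 cells/cm²) in E6 plus 100 ng/mL VEGF-165, with 10 µM Y27632 on the first day. Refeed every 48 hours.
2. On day 10, measure yield by flow cytometry and save baseline RNA.
3. Carry controls to day 16 in 100 ng/mL VEGF. Give induced wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.
4. Before calculating ratios, verify that each clone's day-16 controls still have PECAM1, nuclear NFATC1 and a cobblestone appearance, with no marked increase in COL1A1, POSTN, CDH2 or TWIST1.

As a rough guide, expect ACTA2 in one control cell in seven and about half of normally responding induced cells. The evidence is thin, and labs disagree on stability and its duration, so step 4 is essential for both genotypes.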